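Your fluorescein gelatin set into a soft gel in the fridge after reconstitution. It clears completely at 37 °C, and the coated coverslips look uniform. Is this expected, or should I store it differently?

Yes, this is expected. Gelatin sets when cold and melts again on warming, and the fluorescein label doesn't change that. Since yours clears completely and coats evenly, it is fine to keep using.

The main things that shorten its life are light, microbial growth and repeated warming, so I would handle it like this:

1. Melt the stock once, mix gently and divide it into aliquots sized for one coating session.
2. Keep those you'll use within a few weeks at 4 °C, wrapped in foil. For longer storage, freeze aliquots at −20 °C if the product sheet allows, and avoid refreezing. About 2 mM sodium azide will protect a refrigerated stock, provided you wash the coverslips thoroughly before adding cells.
3. Before coating, warm an aliquot at 37 °C for 10 to 20 minutes, until fully clear, and dilute it in warm buffer. Pipetting partly melted stock gives inconsistent concentrations.
4. Keep the working solution warm while you coat, because it can start to set on a cold surface and leave streaks.

If bright specks ever appear in the coating, spin the warm solution for a couple of minutes in a room temperature microfuge and use the supernatant. Replace an aliquot only if it stays cloudy when warm, shows growth or gives noticeably dimmer coverslips.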